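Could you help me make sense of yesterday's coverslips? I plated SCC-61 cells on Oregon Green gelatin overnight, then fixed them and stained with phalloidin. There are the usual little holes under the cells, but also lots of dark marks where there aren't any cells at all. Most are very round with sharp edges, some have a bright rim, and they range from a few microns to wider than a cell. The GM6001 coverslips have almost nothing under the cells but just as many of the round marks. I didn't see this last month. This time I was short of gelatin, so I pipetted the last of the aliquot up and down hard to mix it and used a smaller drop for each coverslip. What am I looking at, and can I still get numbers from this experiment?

The round marks are almost certainly the imprints of air bubbles, and you can probably still get numbers. Hard pipetting froths gelatin, and a smaller drop more readily traps bubbles against the glass, leaving sharp, bare circles with gelatin concentrated at the rim. Their persistence in GM6001 fits a coating defect, while the little holes under cells disappear with inhibitor and so look like real degradation. An unseeded coverslip from that batch, if you have one, should show the same circles.

To quantify, outline the cells using phalloidin and measure degraded area within each outline. Exclude any cell touching a circle or its rim, because it is sitting on a different surface. Set that rule first, apply it with the conditions blinded, and record how many cells you lose. Size and circularity filters will catch the large bubbles, but check small ones by eye because real holes can be round too. A bright rim suggests a bubble, whereas an overlying actin punctum supports an invadopodium, although older holes often lack one.

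Run the GM6001 images through exactly the same analysis to estimate your false signal. Avoid measuring dark area across whole fields or subtracting an average bubble area, as the defects are too patchy. If the inhibitor values are near zero and you retain roughly 50 to 100 cells per condition, I would keep the experiment. If most cells touch defects, or the film between them varies greatly in brightness, treat it as qualitative and repeat. Either way, compare against yesterday's own controls, since this coating may be thinner than last month's.

Next time, warm the gelatin to 37°C, mix gently, spin briefly and pipette from below the surface without expelling the last bit. Return to your usual drop volume and lower each coverslip from one edge. If stock is short, coat fewer coverslips or dilute with unlabelled gelatin at the same concentration, and check one under the microscope before plating.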